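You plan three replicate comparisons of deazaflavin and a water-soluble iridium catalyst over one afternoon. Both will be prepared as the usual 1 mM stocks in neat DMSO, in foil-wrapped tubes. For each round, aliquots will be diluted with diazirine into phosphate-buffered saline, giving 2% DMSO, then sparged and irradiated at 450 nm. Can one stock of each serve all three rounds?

**Model answer.** Two different compounds are being held in the same solvent, and uniform handling can penalise the one less suited to it. Glial progenitors, for instance, make few dopamine neurons when handled just like fibroblasts. Neat DMSO might seem a comparable burden for deazaflavin, which can convert it to dimethyl sulfone and decompose faster in the process. A decaying stock would make later rounds understate its activity.

That reaction requires light, however, and the stocks are wrapped in foil. Deazaflavin meets the lamp only after dilution into buffer, where the small carryover is tolerated. At no stage is it both illuminated and in concentrated DMSO. Prepare one stock of each catalyst, run the three rounds as scheduled, and analyse them together.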